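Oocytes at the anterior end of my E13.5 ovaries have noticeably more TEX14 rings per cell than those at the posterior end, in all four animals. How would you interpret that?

Most likely you're seeing the ovary's anterior-to-posterior developmental gradient. Anterior germ cells start meiosis first, around E13.5, when TEX14 is still accumulating on existing bridges. They may therefore have more labeled bridges without being more connected, though they could also have built larger cysts. Four out of four makes the pattern credible, though it doesn't show that bridges drive meiotic entry.

To separate these, costain for RacGAP1, which also marks young bridges. Count rings joining two germ cells with TEX14 hidden, then score each for TEX14, including partial labeling. Similar RacGAP1 counts with a higher TEX14-positive fraction anteriorly would mean maturation, while more RacGAP1 rings per cell would support more bridges.

Don't convert TEX14 counts into cyst sizes, which need sparse lineage labeling. A cyst of n cells normally has n minus one bridges, so values above one per cell, with each ring counted once, suggest missed cells or false rings.

Anterior rings may also be larger or brighter and so easier to detect. Compare ring size and intensity at matched imaging depth, and recount blind in 3D, using germ-cell nuclei as the denominator.

To test the timing explanation, costain for STRA8 or SYCP3 and score each third of the ovary at E12.5, E13.5 and E14.5. If the posterior catches up as it enters meiosis, it's maturation. If a gap in RacGAP1 counts persists between cells at the same stage, a regional difference in cyst formation or breakdown becomes more likely. Leave the mesonephros attached to help with orientation.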